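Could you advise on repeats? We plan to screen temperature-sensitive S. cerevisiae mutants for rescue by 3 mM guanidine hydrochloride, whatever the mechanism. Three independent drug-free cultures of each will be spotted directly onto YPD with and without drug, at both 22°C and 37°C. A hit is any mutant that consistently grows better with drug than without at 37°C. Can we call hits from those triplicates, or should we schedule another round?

You are comparing growth with and without one inhibitor, so its unintended actions will be mixed in with its intended one. That is how S0859, a transporter blocker that also silences inhibitory receptors, can mislead neuroscientists about what transporters do. Guanidine likewise does more than inhibit Hsp104, and at 22°C your dose may slow or prevent growth even of wild type. Your cool drug plates could well look dreadful.

To spoil your list, however, those plates would have to supply the cells or enter the scoring, and they do neither. The dose is usable at 37°C, and you are making no claim about its target. Keep 3 mM, run the triplicates as planned, and call hits from the paired 37°C plates.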